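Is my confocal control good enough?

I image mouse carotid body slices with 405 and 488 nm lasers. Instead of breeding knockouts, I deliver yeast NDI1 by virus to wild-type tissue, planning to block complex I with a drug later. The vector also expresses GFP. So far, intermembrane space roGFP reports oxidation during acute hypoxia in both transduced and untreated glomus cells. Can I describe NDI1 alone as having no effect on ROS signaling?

Best answer: You need to look in the matrix first. NDI1 faces that compartment, and it can reverse the matrix response even when complex I is intact. Hypoxia normally lowers matrix ROS in glomus cells. It also builds up reduced ubiquinone, which seems to stall NDI1 and make it leak electrons. Some of the resulting peroxide may reach the intermembrane space and pass for the native signal. Slices and lasers don't remove that ambiguity.

1. Switch to a vector without GFP, since its fluorescence contaminates your ratio. Confirm NDI1 expression by staining afterward.

2. Express matrix-targeted roGFP in slices with NDI1 and in slices given a control vector. The latter are your normal reference.

3. Follow the same glomus cells through baseline, hypoxia near 15 mmHg and reoxygenation. Hold laser power, gain and imaging depth constant.

4. Subtract background from both channels and form R = F405/F488, your equivalent of F400/F484. Calculate ΔR = R(hypoxia) − R(baseline) before oxygen is restored. Positive means oxidation.

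5. Confirm recovery, then add 0.1 mM hydrogen peroxide to show that the sensor works.

6. Compare signs between groups, using pilot slices from several mice to estimate size and scatter. I would expect negative values in controls and positive values with NDI1.

7. In parallel slices, test which enzyme carries the response using NADH autofluorescence and 1 µM rotenone. You will need ultraviolet or two-photon excitation. In controls, rotenone should raise NADH and prevent a further hypoxic rise. With NDI1, it should do little, and the hypoxic rise should persist.

A reversible matrix rise seen only with NDI1 would show that it changes ROS compartmentalization. It would not establish that ROS drives the cell's response, because NADH signals too. The evidence behind this expectation is narrow, and the leak and diffusion are inferred, so let your own slices settle the direction.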